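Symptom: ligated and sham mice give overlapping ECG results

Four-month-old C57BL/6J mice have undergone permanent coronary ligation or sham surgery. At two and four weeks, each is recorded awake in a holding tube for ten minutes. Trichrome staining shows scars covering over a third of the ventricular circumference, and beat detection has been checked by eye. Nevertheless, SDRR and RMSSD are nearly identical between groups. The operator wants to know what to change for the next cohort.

The usual response is to add animals or enlarge the infarcts, but neither gives the readouts room to fall. Restrained C57BL/6 mice already have very low variability, probably through sympathetic predominance.

**Fix:** Switch to C57BL/6 × 129 F1 hybrids, such as B6129SF1/J. Their baseline is about three to four times higher, and infarction can cut it by 60–80%. Around half may die, so buy 2.5 males or two females for each infarcted survivor.

**Verify first:** Laboratories report mixed results, so test this in your own tubes. After normal acclimatisation, ten-minute recordings should show severalfold more variability in hybrids than in a few C57BL/6 mice. Record again ten minutes after intraperitoneal atropine (0.5 mg/kg) with propranolol (1 mg/kg), which should erase that difference.

**Repeat the experiment:** Size the groups from the pilot's spread, allowing for a more modest decline, and compare with shams on days 3, 7, 14 and 28.

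**Uncertain alternatives:** Habituation is untested as a remedy, and telemetry can also show no change in C57BL/6.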